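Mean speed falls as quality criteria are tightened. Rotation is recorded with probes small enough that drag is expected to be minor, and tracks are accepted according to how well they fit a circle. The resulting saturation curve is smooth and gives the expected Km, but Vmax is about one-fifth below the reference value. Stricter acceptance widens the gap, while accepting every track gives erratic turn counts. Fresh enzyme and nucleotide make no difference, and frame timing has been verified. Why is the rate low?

Your circle criterion is most likely selecting slow rotors. Many real rotors look like blobs, and the clear circles can be a slower minority. A similar fractional bias across ATP concentrations lowers Vmax while preserving Km and a smooth curve. Why circles would be slower is less certain, but there are three plausible routes:

1. Slower probes make better circles. Aggregates and oversized particles are brighter and trace wider orbits, but add drag. If speed falls with brightness or radius, restrict the analysis to single-particle intensities and remove aggregates before use. Some bias may remain, since even a single particle meets more drag on a wider orbit.

2. Fast rotors make worse circles. Motion blur and smoothing shrink their orbits toward the noise, so they get rejected. If a shorter exposure or removing smoothing raises the mean, this is contributing. Aim for at least ten frames per turn.

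3. Pauses improve the score. Long dwells can give tight fits while lowering mean speed. Look for plateaus in turns against time, and treat them as the reference did.

Accepting everything fails because it admits nonrotors, and noisy tracks pass near the center, where angle unwrapping loses turns on average.

Instead, both select and measure from the two-sided power spectrum of x + iy. Noise contributes about equally to forward power F and reverse power R, so score each track as sum(F − R)/sum(F + R), leaving out low-frequency drift. Start by requiring 0.15, and tighten until almost no beads pass without ATP. Fit a Gaussian to F − R over the longest pause-free stretch and take its center as the speed.

The quickest test uses your existing saturating ATP data. Check that spectral speeds match turn counts on clean circles, then compare spectral speeds of accepted and rejected rotors, plotting them against circle score and brightness. If the rejected rotors are faster, reanalyze every concentration spectrally and refit. If they are just as slow, check sample temperature against the reference, since a few degrees can account for 20%.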